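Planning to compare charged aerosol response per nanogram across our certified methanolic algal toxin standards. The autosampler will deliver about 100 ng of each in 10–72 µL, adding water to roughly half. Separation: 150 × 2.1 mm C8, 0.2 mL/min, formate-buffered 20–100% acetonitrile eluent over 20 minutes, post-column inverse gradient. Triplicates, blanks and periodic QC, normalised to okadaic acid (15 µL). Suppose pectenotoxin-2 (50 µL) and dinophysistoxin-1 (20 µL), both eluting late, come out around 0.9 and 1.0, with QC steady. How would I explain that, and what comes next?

Charged aerosol response follows nonvolatile mass, so similar large, involatile toxins should respond alike once the inverse gradient holds solvent composition steady. Loading about 100 ng of each also largely removes detector curvature from the comparison.

The methanol is the first thing that could interfere, because it is an eluent as well as a carrier. With added water, pectenotoxin-2 enters in roughly 100 µL, against a column void of roughly 300 µL. However, half-aqueous methanol is a weak eluent for these lipophilic compounds, so they should focus at the column head and elute long after the plug has passed. Distortion would mainly threaten early, polar toxins, and modest broadening would largely preserve area. Metering errors at 15–50 µL are typically around 1–2%, well short of 10%.

The added water could encourage adsorption to the needle or loop, but contact is brief, half the solvent is still methanol, and the gradient flushes the flow path. Dinophysistoxin-1, also lipophilic, shows no loss.

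The buffer has two possible side effects. Acid can isomerise pectenotoxin-2, although minutes in a mild formate eluent should convert little, and appreciable conversion would show as extra peaks or a shoulder. Ammonium, if it is the counterion, could also remain with the acidic okadaic acid and dinophysistoxin-1 but not with neutral pectenotoxin-2, adding only about 2% to their dried mass.

The likeliest explanation is therefore an essentially uniform response per nanogram. Dinophysistoxin-1, a methyl homologue of okadaic acid, matches as expected. The 0.9 for pectenotoxin-2 is within the roughly 10% spread expected from certified-value uncertainties, integration and small compound differences, and steady QC argues against drift. Next, the certificate uncertainties should be propagated into the ratios and the comparison extended to the remaining toxins and several mass levels. Okadaic acid can serve as calibrant for these two to roughly 10%, with a measured response factor applied if tighter accuracy is needed.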